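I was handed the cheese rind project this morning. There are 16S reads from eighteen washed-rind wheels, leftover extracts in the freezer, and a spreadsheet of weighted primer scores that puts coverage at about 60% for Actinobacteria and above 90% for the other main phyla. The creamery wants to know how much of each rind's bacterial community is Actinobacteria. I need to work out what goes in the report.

The usual move would be to say Actinobacteria were undercounted, perhaps even dividing by 0.6, but that treats a database tally as an amplification yield. These rinds may hold lineages that match perfectly, or mild annealing may forgive their mismatches. If they amplify better than the rest of the rind, they are already overcounted and I would be enlarging the error.

So I'll thaw the extracts that were sequenced and run replicate qPCR for Actinobacteria, the other main phyla and all bacteria, with plasmid standards. Phylum copies over total copies gives me a comparison share. I'll divide the read share by that and flag anything further from one than the replicate spread, high or low. An excess in one phylum could explain apparent losses elsewhere.

I also want a spreadsheet column for coverage based on raw mismatch numbers. There is some slight evidence that it follows reads better than weighted scoring, and I can check that here.

My qPCR could be biased too, so a large disagreement means running a mock community before I report it.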